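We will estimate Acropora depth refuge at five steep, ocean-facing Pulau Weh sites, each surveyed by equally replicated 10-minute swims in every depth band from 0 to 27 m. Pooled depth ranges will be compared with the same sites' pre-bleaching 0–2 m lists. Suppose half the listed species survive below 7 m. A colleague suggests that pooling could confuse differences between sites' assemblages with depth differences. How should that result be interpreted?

The confounding your colleague describes would arise if some sites supplied mostly shallow records and others mostly deep ones. In your design, every site contributes equal effort to every band, and the historical lists come from those same sites. Differences between assemblages therefore cannot masquerade as depth differences through uneven sampling. One rich site could supply many of the deep records, but those species would still survive at depth within the study area, and a breakdown by site would show how widely the refuge is shared.

The swims themselves do more than standardize effort, since ten minutes also limits how many rare colonies you encounter. Dimmer light and flatter growth forms at depth can make Acropora harder to identify as well. Missed colonies would make your estimate conservative, while substantial inflation would require several deep species to be mistaken for listed shallow ones. With consistent identification, that is unlikely to explain half the list.

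I would interpret the result as showing that about half of the species recorded at 0–2 m before bleaching have living colonies below 7 m across these five sites, and thus a potential depth refuge. Pooling is appropriate for that claim. The figure applies to these steep, ocean-facing reefs collectively, and may be somewhat low because of missed rarities. Whether the deep colonies will reseed the shallows is a separate question.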